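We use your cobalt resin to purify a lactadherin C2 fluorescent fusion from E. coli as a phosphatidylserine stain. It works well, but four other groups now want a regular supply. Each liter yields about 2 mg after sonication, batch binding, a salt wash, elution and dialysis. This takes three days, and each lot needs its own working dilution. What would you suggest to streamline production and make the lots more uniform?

I'd make one large lot a few times a year and distribute frozen aliquots at a single working dilution.

- Grow 6 to 12 liters in autoinduction medium at 18 to 20 °C and freeze the pellets.
- Use a packed cobalt column with 150 mM imidazole elution, then desalt instead of dialyzing to finish in a day.
- Add nuclease at lysis, and trial a 0.5% CHAPS wash, rinsed out thoroughly, since bound bacterial lipid may contribute to variation.
- Normalize by chromophore absorbance and check a gel for free fluorescent protein, adding SEC if needed.
- Titrate each lot against a retained reference on apoptotic and healthy cells.

Snap freeze single-use aliquots with 10% glycerol and store at −80 °C, testing one thawed tube before distribution.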